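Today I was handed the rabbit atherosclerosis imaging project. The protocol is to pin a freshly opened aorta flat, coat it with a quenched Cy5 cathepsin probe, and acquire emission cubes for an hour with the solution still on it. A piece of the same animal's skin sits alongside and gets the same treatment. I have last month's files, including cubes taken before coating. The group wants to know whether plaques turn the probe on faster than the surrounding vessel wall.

Each pixel collects light from the vessel, the stage, probe that has reacted, and probe that has not. That last pool is dim per molecule but plentiful, since nobody rinsed it away. With only one dye spectrum, I would credit its glow to cathepsins and make healthy wall resemble plaque.

Its emission may be shifted, so I will give it a separate component. I need that reference on tissue, because a tube misses binding and optical effects. The skin just after coating should serve. For reacted probe, I will use plaque at peak activation. From each I will subtract the same spot's uncoated spectrum.

Then I can fit every cube as a·Activated + u·Intact + b·Tissue + s·Stage, keeping all weights nonnegative. My curves will be regional sums of a, minus their pre-probe values, divided by area.

I cannot assume this probe shifts enough. I will check that the peak-normalized references differ more than repeats and that skin stays in the intact channel, and I will request an inhibitor control. Since the benefit over baseline subtraction is unestablished, I will also refit without u to see what changes.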